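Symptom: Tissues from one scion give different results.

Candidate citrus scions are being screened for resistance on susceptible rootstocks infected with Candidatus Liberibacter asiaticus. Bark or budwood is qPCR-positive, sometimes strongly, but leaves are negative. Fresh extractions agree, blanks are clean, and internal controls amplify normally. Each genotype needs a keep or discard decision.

Likely cause: The rootstock is probably exporting bacteria into the stem, where their DNA is detected whether or not they survive. This can reach the apex and occasionally equal susceptible controls, so changing the sampling height or cutoff does not help.

Action: Never discard on the stem result alone. Confirm rootstock infection and run these checks alongside susceptible scions.

1. Retest midribs and flush periodically, ideally for two years.
2. Graft two 3–5 cm lengths of apical budwood to healthy sweet orange, assaying a portion of each. Tip-prune after three months and test recipient leaves after 12 and 24 months. Failed grafts are missing data.
3. Lastly, head the scion back to 5 cm above the union and test new leaves in 30 days.

Decision: Reject for reproducible leaf infection or transmission resembling controls. If all three checks are negative and controls are positive, retain as "apparently resistant, with bacterial DNA in stems". Continue sampling, because supporting evidence is limited and transient infection is not excluded.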